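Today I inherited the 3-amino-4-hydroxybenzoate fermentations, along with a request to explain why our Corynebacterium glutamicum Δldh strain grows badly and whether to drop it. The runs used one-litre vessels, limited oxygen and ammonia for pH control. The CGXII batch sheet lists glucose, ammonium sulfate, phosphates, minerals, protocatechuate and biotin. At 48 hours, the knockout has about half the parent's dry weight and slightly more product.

I should keep it, because its titre divided by biomass is about double the parent's. Before blaming redox balance, I need to test the missing urea. Less acid means less ammonia dosed, and urea provides nitrogen plus CO2. It can restore growth, though the evidence is thin and the mechanism uncertain. I will run both strains in replicate with and without 5 g/L filter-sterilised urea, matching agitation, aeration and volume. If growth recovers, fed-batch titre, yield and volumetric productivity, with both strains in that medium, will decide.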